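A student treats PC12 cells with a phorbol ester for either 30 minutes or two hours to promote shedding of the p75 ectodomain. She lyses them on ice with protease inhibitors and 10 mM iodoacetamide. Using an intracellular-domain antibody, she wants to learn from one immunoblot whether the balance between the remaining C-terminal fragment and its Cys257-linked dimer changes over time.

**1. What should she add to her SDS loading buffer?**

She should add 1% β-mercaptoethanol, then heat and time all samples identically. This can clear smearing while preserving the transmembrane dimer, which 5% may break.

**2. Why not leave reductant out?**

Even after iodoacetamide, the fragment can smear, probably through aggregation. Monomer is undercounted, which can exaggerate the dimer-to-monomer ratio.

**3. How can she check this dose, which only one laboratory's experience supports?**

She should compare 0%, 1% and 5% in spaced lanes, looking for less smear, distinct monomer and surviving dimer.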